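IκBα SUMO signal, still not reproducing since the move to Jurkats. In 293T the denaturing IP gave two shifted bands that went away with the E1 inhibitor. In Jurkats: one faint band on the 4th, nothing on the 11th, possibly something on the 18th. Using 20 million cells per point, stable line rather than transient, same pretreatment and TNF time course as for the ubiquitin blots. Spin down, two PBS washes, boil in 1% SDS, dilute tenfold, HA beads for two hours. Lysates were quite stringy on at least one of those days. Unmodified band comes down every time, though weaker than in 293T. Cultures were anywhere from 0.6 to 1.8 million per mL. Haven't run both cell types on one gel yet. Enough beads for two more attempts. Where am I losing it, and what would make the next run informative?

Most likely I'm at the detection limit, with less tagged IκBα in the stable line and variable recovery from stringy lysates. I'll sonicate until they pipette freely and clear before adding beads.

The borrowed treatment is my next suspect. If it includes MG132, that can drain free SUMO2/3, while TNF drives IκBα degradation and phosphorylation that opposes its SUMOylation. Conjugates could also be lost during harvest, so I'll do one quick cold wash and add hot SDS, with 20 mM fresh NEM in the wash, lysis and dilution buffers.

For the first attempt, I'll skip the time course and use 50 million cells per point, grown to about 0.8 million per mL, scaling up the buffer and binding overnight. I'll compare untreated, pretreatment alone, pretreatment plus 15 minutes of TNF, and E1 inhibitor alone. The 293T positive goes on the same gel, with a dilution series, and I'll check inputs and flowthroughs for capture.

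If the 293T shifts vanish when its unmodified band matches the Jurkat one, sensitivity is limiting. If untreated Jurkats look best, the treatment is responsible. If only 293T shows shifts at matched loading, Jurkats probably modify less.

The last beads go on repeating the best condition with and without E1 inhibitor. If nothing shows, I'll save them and move to His-SUMO and a denaturing nickel pulldown.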